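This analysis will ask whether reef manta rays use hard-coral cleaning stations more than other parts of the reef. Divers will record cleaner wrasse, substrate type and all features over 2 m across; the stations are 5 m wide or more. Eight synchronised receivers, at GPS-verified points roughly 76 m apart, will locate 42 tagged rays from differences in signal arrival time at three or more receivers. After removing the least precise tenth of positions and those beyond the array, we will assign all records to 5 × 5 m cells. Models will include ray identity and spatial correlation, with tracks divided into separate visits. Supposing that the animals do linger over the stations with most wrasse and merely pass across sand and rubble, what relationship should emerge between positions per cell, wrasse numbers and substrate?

The main concern is whether positioning error could move rays off the stations and onto neighbouring sand. Inside a synchronised, surveyed array with 76 m spacing, errors are typically a few metres as a rough estimate, and the worst geometry is excluded by dropping outside positions and the least precise tenth. That is comparable to or smaller than a cell or station. Some positions will spill into adjacent cells, softening the peaks, but erasing the pattern would take errors of tens of metres or a consistent displacement, neither of which is likely here.

Coral could also block some transmissions from rays over the stations. However, a ray travelling at roughly 1 m/s crosses a cell in about five seconds, whereas a cleaning ray stays nearby for minutes. Even losing half the station positions would leave a large contrast.

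Positions per cell should therefore rise with wrasse numbers and be highest over hard-coral cleaning stations, with intermediate counts in adjoining cells and low counts over open sand and rubble. Blurring will probably make the fitted slope somewhat shallower than the true one. Because wrasse and hard coral occur together, their separate contributions will be less certain than the overall preference for stations.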